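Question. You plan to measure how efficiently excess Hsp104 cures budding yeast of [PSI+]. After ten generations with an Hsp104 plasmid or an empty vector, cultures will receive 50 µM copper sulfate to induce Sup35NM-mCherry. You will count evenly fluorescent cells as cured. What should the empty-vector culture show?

Model answer. The count infers a protein's state from an attached label. A label that keeps shining after separation reports its carrier where none exists. In plant roots, for example, some reporter meant for an internal compartment remains free and enters neighbouring cells, which then seem to express it.

Here, proteolysis probably releases fluorescent fragments that cannot join aggregates and so pass for soluble Sup35NM. Expect the empty-vector culture to look largely cured despite keeping its prion, obscuring the effect of Hsp104.

Diffuse Sup35NM-mCherry does not establish [psi-], because known [PSI+] strains usually look diffuse too. Use Sup35NM-GFP or Sup35NM-TagRFP-T, and induce known [PSI+] and [psi-][pin-] controls alongside. Accept a negative only when that same construct reveals existing foci in the positive control.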